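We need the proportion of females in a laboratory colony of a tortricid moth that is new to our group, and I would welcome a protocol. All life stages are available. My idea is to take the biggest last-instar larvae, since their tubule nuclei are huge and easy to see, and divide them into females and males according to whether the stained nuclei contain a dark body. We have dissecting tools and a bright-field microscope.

Your choice of the biggest larvae is what catches my attention. The body is made of W chromosome copies, and it does not always enlarge with the nucleus. It stays prominent in Cydia pomonella, but in Lobesia botrana it goes from clear in third instars to tiny or absent in fifth instars. Even close relatives differ, so your last-instar negatives could include females. I would proceed as follows.

1. Establish that the species has a W chromosome. Without one, this approach cannot work.
2. Collect larvae at around the third instar, when the nuclei are oval and less polyploid. This choice matters more than any refinement of the staining.
3. Dissect the Malpighian tubules, fix them briefly in Carnoy fixative, and stain with 1.5% lactic acetic orcein.
4. Prepare controls of the same instar whose sex you know independently, for example from gonads, and read them blind.
5. Examine many nuclei from every animal. A recurring body indicates a female, even when it is small. Should you examine adults, several small bodies can be normal.
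6. Call a negative male only if the control females reliably show the body. Otherwise, call it undetermined.
7. If you do use last instars, look for testes or ovaries during dissection, or let them develop and sex the pupae or moths.
8. Count F females and U undetermined among all N animals. The sample's female fraction lies from F/N to (F+U)/N. Discarding the undetermined would discard males too.

Your controls also give the sensitivity, s, which is the share of known females scored positive. Provided no known male scores positive, the number of stain-positive animals divided by (N × s) estimates the female fraction, though it cannot identify which negatives are female. There is no standard value to borrow, and obtaining a 1:1 ratio does not show that the scoring worked.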